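**Labelling nerves in mouse inguinal white fat with AAV**

In mouse inguinal white fat, systemic AAV9 with the supposedly pan-neuronal hSyn1 promoter can label only a few axons, missing those positive for tyrosine hydroxylase (TH) or CGRP. Choosing it to reduce adipocyte background can therefore leave you with a sparse, biased picture of innervation. Results differ between labs, so check your own vector.

When these axons are missed, anti-GFP staining does not recover them. The promoter may be too restrictive in these neurons, even though most local nerves appear to contain synapsin 1. Alternatively, the dose or virus batch may yield too little reporter to fill thin axons.

The shortfall occurs in C57BL/6J mice four weeks after retro-orbital injection of 1e12 vector genomes (vg) of AAV9-hSyn1-EGFP. Under the same conditions, AAV9-EF1α-EGFP labels both classes throughout the depot, though not necessarily every axon, with more non-neuronal background than hSyn1. CAG also reaches both classes. EF1α seems to give less background than CAG, but possibly weaker axonal labelling too.

Whether hSyn1 falls short with local injection, higher doses, other capsids or other depots is not established, so run the pilot below in those settings as well. It remains appropriate where co-staining has already confirmed coverage with your vector, dose and route. It is also fine if you only need to see a few axons of any class and will conclude nothing about density, class proportions or absence.

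One way to restrict expression to sensory fibres is to inject PHP.S-CAG-FLEX-tdTomato into the depot of Nav1.8-Cre mice at 3e11 vg. Expect partial coverage and slight adipocyte leak, and include Cre-negative controls. Cre-independent PHP.S spills beyond the depot at this dose in about 15 μL, so inspect neighbouring tissues too. An equivalent for sympathetic fibres in this depot is not established.

Before committing animals to hSyn1, co-stain pilot tissue for the reporter, TH and CGRP, alongside a saline control for autofluorescence. Keep hSyn1 if it covers the classes you need. If it does not, test EF1α with the same capsid, reporter, dose and route, and examine the injection, titre and capsid only if both fail. Choose by axon coverage first and background second, and switch to EF1α when it labels the classes hSyn1 misses.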